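An experiment can loosen the very fastening that it depends on. Biochemists hang antibody fragments on a chip by one small tag and detect binding as added mass. Incoming antigen apparently frees some fragments, though nobody knows how. The trace sinks below its starting level, and a routine fit exaggerates how fast antigen lets go. Keep that in mind as we turn to embryos.

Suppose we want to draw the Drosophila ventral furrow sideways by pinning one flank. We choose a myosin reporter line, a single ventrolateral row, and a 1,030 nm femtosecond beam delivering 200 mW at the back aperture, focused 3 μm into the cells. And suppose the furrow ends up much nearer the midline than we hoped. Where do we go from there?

We too have assumed that our fastening outlasts the measurement. For the chip, read vitelline membrane, and for the tag, read the burn. The mechanisms differ, but if the furrow tugs our row free, we will likewise blame the biology, and underrate how much the flanks control furrow position.

Now for something that no analogy could tell you. Aim 2–5 μm below the tissue surface, and the anchor resists for a while before detaching. Aim at the interface with the membrane, and it holds through invagination, presumably because you fuse the two. So leave the power alone and raise the focus. Use 40 ms exposures, refocusing as the egg curves away, and check by kymograph that the row stays still to the end.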